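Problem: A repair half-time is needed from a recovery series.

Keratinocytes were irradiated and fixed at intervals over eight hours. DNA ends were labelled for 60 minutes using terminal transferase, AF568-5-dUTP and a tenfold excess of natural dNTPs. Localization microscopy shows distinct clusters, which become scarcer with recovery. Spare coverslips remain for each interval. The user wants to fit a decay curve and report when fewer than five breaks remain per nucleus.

The tenfold excess of natural dNTPs is the warning sign, especially with such a short incubation. Terminal transferase appears to prefer them strongly to the bulky dye nucleotide, leaving some ends tailed but invisible. Nuclei would then seem to pass the five-break threshold too early. The half-time would survive only if the missed fraction stayed constant, which has not been established.

Remedy: Label the spares before fitting anything, because no correction factor is known.

1. Reverse the imbalance, using 50 µM dye-dUTP and 10 µM total dNTPs.
2. Extend the reaction to 12 hours at 37 °C, protected from light and drying.
3. On replicates from one time point, vary duration and dNTP concentration. Adopt settings where background-subtracted counts stop rising and enzyme-free samples remain nearly blank.
4. Process the whole series that way, including unirradiated cells, since other free 3′ ends also label.

Step 3 matters because the recipe has only qualitative support and the mechanism is inferred. Even at a plateau, absolute efficiency is unknown, so express the threshold in detected breaks.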